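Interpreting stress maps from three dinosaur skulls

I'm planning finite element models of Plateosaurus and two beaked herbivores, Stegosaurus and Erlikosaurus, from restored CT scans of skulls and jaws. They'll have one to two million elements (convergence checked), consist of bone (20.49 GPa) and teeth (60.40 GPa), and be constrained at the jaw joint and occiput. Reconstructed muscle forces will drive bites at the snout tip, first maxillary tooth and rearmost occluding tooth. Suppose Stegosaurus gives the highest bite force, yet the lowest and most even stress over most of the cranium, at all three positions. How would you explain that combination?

The natural reading is that Stegosaurus combines strong muscles or good jaw leverage with a cranium that spreads load well. Bite force depends on muscle size and lever arms, whereas stress depends on how much bone carries the load and how it is arranged, so high force and low stress are quite compatible.

Could the missing keratin beaks undo that? A beak would distribute contact forces and lower stress mainly in the bone beneath it, especially during tip bites. To change this comparison, it would have to reorganize stress across most of the cranium, even during bites on the rearmost tooth, where the load enters well behind it. Your pattern holds at all three positions. Adding a beak should also, if anything, lower Stegosaurus's stress further, while the benefit to Erlikosaurus would be concentrated in its snout.

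The structural explanation holds. With the same materials and constraints in all three models, the size and shape of the Stegosaurus cranium let it carry a stronger bite with less stress and fewer concentrations.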